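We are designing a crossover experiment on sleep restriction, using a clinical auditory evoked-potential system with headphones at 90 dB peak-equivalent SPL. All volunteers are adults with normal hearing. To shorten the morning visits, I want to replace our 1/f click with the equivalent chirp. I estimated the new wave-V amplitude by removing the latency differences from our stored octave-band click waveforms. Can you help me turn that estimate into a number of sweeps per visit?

A sweep count based on that estimate would probably be too low, because it credits the chirp with realignment and charges nothing for lost basal amplitude. Strong low tones reach basal cells as well, and sweeping probably desynchronizes this input from their preferred frequencies. With a flat spectrum the cost is slight. With 1/f it can approach a third in the top band, with no extra percentage gain at the apex. Expect more wave-V benefit from flat stimuli.

Those sizes are uncertain, so pilot on your own headphones. Use flat and 1/f click–chirp pairs, each equated for spectrum and energy. Collect a quiet average and five with same-spectrum noise, highpassed at 8, 4, 2, 1 and 0.5 kHz, then subtract each from the preceding one.

Line up the two waveforms in every band and integrate their absolute values over about 5–9 ms. Bootstrap 100 × (chirp − click)/click across volunteers. Values below zero show something that shifting cannot produce. Once the bands account for the unmasked response, set your sweep count from its measured amplitude and noise.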